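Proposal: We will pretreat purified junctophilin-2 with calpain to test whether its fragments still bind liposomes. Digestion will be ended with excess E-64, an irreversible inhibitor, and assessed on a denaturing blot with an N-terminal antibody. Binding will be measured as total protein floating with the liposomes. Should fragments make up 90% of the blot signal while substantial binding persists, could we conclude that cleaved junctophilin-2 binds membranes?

Review: Continued proteolysis during the binding assay would be the usual objection, but the E-64 answers it. My concern is that the argument depends on how little starting material remains, judged by its signal beside that of its products. A component that is detected poorly will always look like a trace next to one detected well, and its activity is then easily credited to its neighbour.

The component at risk here is uncut junctophilin-2. An N-terminal antibody can show short fragments of this protein strongly and large forms weakly. A band with a tenth of the signal might thus hold far more than a tenth of the molecules, perhaps enough to explain all the binding. You would be assigning to fragments a property of the intact protein. The bias has no known mechanism or established size, so it must be measured for your antibody.

As written, the conclusion would not follow, because forms that all retain an epitope can still blot with very different efficiencies. Please titrate calpain in tenfold steps from 0.01 to 10 U/ml, and examine every digest by Coomassie as well as by blot. Include dilutions of undigested protein on the stained gel, so that the surviving full-length band can be measured against them, and identify the products by mass spectrometry. Choose the digest from that gel, then test whether its residual amount of intact protein could alone account for the binding.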